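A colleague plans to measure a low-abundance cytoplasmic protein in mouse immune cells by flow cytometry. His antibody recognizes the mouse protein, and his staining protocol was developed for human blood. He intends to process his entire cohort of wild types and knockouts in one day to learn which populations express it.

A hasty reading would call any population that matches the knockout negative, although it could contain the protein. Wild-type spleen cells, for instance, hold too little Lrrk2 for conjugated c41-2 to resolve.

His protein may or may not behave that way. He should titrate the antibody on two or three mice per genotype, alongside an overexpressing positive control. If only that control stains, he can try immunoblotting for native levels, or use an overexpressing mouse, subtract matched knockout medians and report overexpression. He should release the cohort only if wild types separate from knockouts.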